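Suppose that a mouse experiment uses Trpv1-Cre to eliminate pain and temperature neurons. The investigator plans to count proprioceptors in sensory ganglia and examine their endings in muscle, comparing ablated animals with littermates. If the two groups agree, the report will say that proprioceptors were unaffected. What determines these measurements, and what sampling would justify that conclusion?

A cell is exposed to ablation if it has undergone recombination, including in the embryo. Some proprioceptors express Trpv1 before birth, and they belong to the Tox-positive subtype serving back muscles.

Let b be the fraction of proprioceptors in a ganglion that are back-type, r the fraction of those that recombine, and k the fraction of recombined cells that die. The fractional fall in the total is then

loss = b × r × k.

At L3-L4, b is about 0.1. Even with r and k both equal to 1, the count would fall by only about 10%. Neither value can be assumed to be that high, so a loss can easily hide in variation between animals. Limb spindles offer no remedy, because other neurons supply them.

At T6-T9, b is much larger, but the product is what matters. At embryonic day 15.5, about 5% of proprioceptors express Trpv1 at either level. If only those recombined and all died, 95% would remain. Cumulative recombination may be greater and k is unsettled, so thoracic totals cannot be relied on to expose the loss.

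The procedure follows from the need to identify these cells and sample where they project.

1. Measure b × r directly. In Trpv1-Cre; Ai14 mice of the study age, divide the number of reporter-positive parvalbumin neurons by all parvalbumin neurons, separately for thoracic and lumbar ganglia.
2. Locate labeled VGLUT1 boutons on ChAT-positive neurons in both motor columns. In neonates they target the median column, with little or no lateral column input.
3. If proprioceptors are labeled, try first a comparison of erector spinae endings, median column boutons and T6-T9 counts between ablated mice and littermates.
4. Keep the limb measurements, and give each difference with its confidence interval.

Use limb data for conclusions about limbs, and require back muscle and median column data before drawing one about proprioceptors in general.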